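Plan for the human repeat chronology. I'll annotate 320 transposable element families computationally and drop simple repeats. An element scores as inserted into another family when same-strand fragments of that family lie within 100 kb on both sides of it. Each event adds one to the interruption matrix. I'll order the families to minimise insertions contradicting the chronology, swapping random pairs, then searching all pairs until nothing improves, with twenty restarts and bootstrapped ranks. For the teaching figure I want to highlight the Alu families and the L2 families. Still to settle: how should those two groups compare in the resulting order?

Young elements interrupt old ones, so Alu should rank younger than L2. Occasional false events wouldn't disturb that, but are they occasional here? Alu occurs roughly every 3 kb and L2 roughly every 5–10 kb, so same-strand fragments of their larger families will routinely flank unrelated elements within 100 kb. Chance links will swamp real interruptions, making both groups look like frequent hosts. Restarts and bootstraps will merely reproduce this bias.

As planned, the order will mainly reflect abundance and clustering, and won't reliably separate the groups by age. I need to require fragments that closely abut the insert and have continuous consensus coordinates. Then L2 should come out old and Alu much younger.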